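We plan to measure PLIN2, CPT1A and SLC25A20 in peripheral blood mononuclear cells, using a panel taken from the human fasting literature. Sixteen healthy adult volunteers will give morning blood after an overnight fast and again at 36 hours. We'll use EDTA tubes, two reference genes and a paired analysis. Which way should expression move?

With any borrowed panel, compare the system it came from with yours. Markers can mislead when they are moved to an organism that responds differently. These PPARα targets are an example: in the same cells from mice fasted for 24 hours, Cpt1a and Slc25a20 can remain level while Plin2 drops, making a real response look absent. The reason isn't known, and mouse work is better served by decreases in Srebf1, Insig1 and Scd1.

That trouble requires a change of setting, and you have none. Healthy people, these cells and 36 hours against overnight are the conditions in which the panel works. Published results aren't uniform, so check the direction and size in your planned paired analysis. Run the three genes as intended, with overnight as the baseline, and expect fold changes above one.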